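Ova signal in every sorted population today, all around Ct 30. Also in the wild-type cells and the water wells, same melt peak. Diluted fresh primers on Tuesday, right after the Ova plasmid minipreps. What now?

You have most likely got Ova plasmid in Tuesday's primer dilutions. Today's Ova results are unusable, but the cDNA is probably fine.

Discard those dilutions, the water and any opened master mix. Clean the bench, racks and pipettes with fresh 10% bleach, then rinse, since ethanol won't destroy DNA. Remake the primers away from the miniprep area, using filter tips and pipettes that haven't handled plasmid.

Before using more sample, run several water wells, wild-type cDNA and a positive control added last. If both negatives are clean, repeat the plate. If water still amplifies, reorder the primers, as the stocks are probably contaminated. If only wild-type amplifies, remake the cDNA with no-RT controls.

Freeze the clean primers in single-use aliquots.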